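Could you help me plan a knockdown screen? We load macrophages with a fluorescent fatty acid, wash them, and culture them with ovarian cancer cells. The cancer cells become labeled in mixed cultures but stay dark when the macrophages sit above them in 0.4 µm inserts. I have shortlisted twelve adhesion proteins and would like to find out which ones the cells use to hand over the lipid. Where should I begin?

Begin by checking that contact is needed, because your whole shortlist depends on it. Your inserts may also hold back large vesicles and released lipid droplets.

Culture labeled, washed macrophages in dye-free medium for 24 hours. Spin that medium at 300 × g for five minutes, keep any floating lipid, and check microscopically that no cells remain. Use it fresh and unfiltered, giving the cancer cells 500 µL per well of a 24-well plate. Alongside, test a 0.4 µm filtered portion, the final donor wash, and inserts at a matched cell ratio. Image at 6 and 24 hours, confirming uptake with confocal stacks.

If unfiltered medium labels the cells and the wash does not, contact is unnecessary, and your screen should address release and uptake. Dark insert wells and a loss on filtration would suggest large carriers. Evidence for that explanation is limited, so filter albumin-bound probe alone to check adsorption, and isolate and image the particles before choosing targets. If only mixed cultures give signal, your adhesion screen has a firmer basis.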